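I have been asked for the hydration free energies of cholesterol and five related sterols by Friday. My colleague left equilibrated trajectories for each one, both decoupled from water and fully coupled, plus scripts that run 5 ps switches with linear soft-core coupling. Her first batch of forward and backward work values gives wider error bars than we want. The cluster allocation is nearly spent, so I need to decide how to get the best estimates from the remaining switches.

These are bulky molecules, and 5 ps gives water little time to leave. With linear coupling, it will linger inside the growing sterol and be forced out late, wasting work. More switches would only sample the same wasteful path.

I want coupling that responds to trapped water, so I will use enveloping distribution sampling (EDS) on top of the soft-core Lennard-Jones and electrostatic terms. With A decoupled, B coupled and β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

What matters most is that s is negative and E moves. Trapped water holds ΔU = U_B − U_A above E, and negative s then strengthens the coupled forces, opening the cavity earlier. The usual positive s would weaken them just when I need them.

For each sterol, I will do the following.

First, I will extract the mean μ and standard deviation σ of ΔU from both end-state trajectories, using the same energy definitions as the switches and checking that singular overlaps do not dominate.

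Next, I will set E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). I will start at α = −10 and tune it on pilot dissipation. Near zero I get linear coupling back, while very negative values squeeze the intermediate distributions too much.

Then I will ramp λ linearly both ways, counting the changing offset in the work. I will apply the Bennett acceptance ratio and add E(1) to the A-to-B result, since my path ends at U_B − E(1).

Before production, I will compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 with her linear batch. Plots of ΔU and nearest solute–water distance against λ should show the two directions drawing closer. If forward and negated backward work still barely overlap, I will move to 10 ps or longer.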